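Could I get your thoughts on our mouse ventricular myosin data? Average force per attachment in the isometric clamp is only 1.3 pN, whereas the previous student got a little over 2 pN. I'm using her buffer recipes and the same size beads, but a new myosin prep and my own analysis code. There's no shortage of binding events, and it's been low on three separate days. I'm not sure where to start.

Start by running the previous student's raw traces through your code, since an analysis difference is my best bet. If you get about 1.3 pN, check whether she reported peak or plateau force while you average the whole attachment, including the rise. Then compare minimum event durations, baseline subtraction and treatment of negative forces, and confirm that you use the motor bead with its own calibration. Overlay about fifty detections on a trace, because false events near zero force would both lower the mean and make binding look plentiful.

Look also for several detections within one force excursion. Under feedback, brief covariance spikes can split an attachment, so early fragments read low because their baselines are measured under load. If you see this, merge across gaps that both last less than twice the covariance window and show no return of motor-bead force to baseline, before filtering or measuring events.

If her data still give 2 pN, look at the clamp. Low gain or compliant bead-actin links let myosin detach before force develops fully. Match her gain and pretension, compare rise times, and recalibrate stiffness and detector sensitivity at your working height. Plotting force against duration helps, even without her files: a slow loop mainly depresses short events, whereas a calibration error scales them all.

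I'd suspect the prep last. Remove dead heads by spinning with actin and ATP, check gliding speed, and test one of her aliquots alongside yours if any survive. Match mouse age and thyroid status too, since these shift the balance between fast alpha and slower beta myosin. Compare means per molecule, as one busy molecule can dominate a pooled average.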